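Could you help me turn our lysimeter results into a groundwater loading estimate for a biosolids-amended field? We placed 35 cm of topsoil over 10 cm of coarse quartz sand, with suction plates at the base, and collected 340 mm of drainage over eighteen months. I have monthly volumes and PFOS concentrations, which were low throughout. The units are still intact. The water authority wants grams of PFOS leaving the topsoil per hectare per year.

Most people would multiply concentration by volume and scale by area and time. Here that could badly understate loading, because air-water interfaces in drained sand retain PFOS.

Calculate the drainage needed to cross your bed as D = L(θ + KA). Use thickness L = 10 cm and, provisionally, water content θ = 0.07, interfacial partition coefficient K = 0.15 cm and interfacial area A = 43 cm⁻¹. That gives about 650 mm, nearly twice what you collected. The inputs could be wrong severalfold, so try K from 0.03 to 0.6 cm and check directly.

1. Section the sand and extract it with its pore water.
2. Add that PFOS to the leachate mass, then divide by area and duration to estimate topsoil release.
3. Extract the soil to check the mass balance.
4. For forecasts, model the bed explicitly, checking it against PFOS and bromide breakthrough at realistic unsaturated flow.

Until then, report the leachate figure as a lower bound. In future units, try stainless mesh over a perforated plate, testing it first.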